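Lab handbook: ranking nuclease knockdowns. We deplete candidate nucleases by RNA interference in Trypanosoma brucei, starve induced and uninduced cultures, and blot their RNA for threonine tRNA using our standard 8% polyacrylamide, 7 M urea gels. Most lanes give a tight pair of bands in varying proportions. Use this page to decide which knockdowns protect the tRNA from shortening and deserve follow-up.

On these gels, threonine tRNA missing its three CCA nucleotides migrates above intact tRNA.

1. Deacylate samples, because charging can also shift bands.
2. Perform adapter ligation with a CCA-dependent splint. The band that shifts is intact, which position alone cannot establish.
3. Confirm that the other band tracks tailless sequencing reads and fades on refeeding, since swapped labels would reverse the ranking.
4. Calculate trimmed / (trimmed + intact) from unligated lanes, because ligation removes intact signal.
5. Prioritize knockdowns that lower this fraction relative to uninduced controls, as this indicates protection.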